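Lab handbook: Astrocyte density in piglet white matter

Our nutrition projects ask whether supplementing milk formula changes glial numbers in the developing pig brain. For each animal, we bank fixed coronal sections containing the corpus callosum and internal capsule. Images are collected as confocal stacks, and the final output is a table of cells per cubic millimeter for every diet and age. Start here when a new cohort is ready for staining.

1. Define sampling positions by landmarks, keeping medial and lateral fields separate. Labeling can vary within a tract: in mice, S100B finds nearly all GFAP-positive cells at the demyelinating callosal midline but can miss about a third laterally. That evidence is limited, so pigs need their own check.
2. Stain spare sections from every diet and age for S100B, GFAP, SOX10 and DAPI. Exclude SOX10-positive cells, because some oligodendroglia contain S100B.
3. At each position, tally GFAP-only (G), S100B-only (S) and double-positive (B) cells. Calculate coverage as (S+B)/(G+S+B) for S100B and (G+B)/(G+S+B) for GFAP. Both are ceilings, because double-negative astrocytes go uncounted.
4. Select the marker whose coverage stays high and even across groups. This decision matters most, since choosing the tidiest stain can turn an expression change into an apparent diet effect. If neither qualifies, validate ALDH1L1.
5. Test automated scoring against blinded manual counts, because passing GFAP fibers can make neighboring nuclei look positive.
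6. Name the marker in your table. Confirm differences with an independent one before concluding that total numbers changed.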